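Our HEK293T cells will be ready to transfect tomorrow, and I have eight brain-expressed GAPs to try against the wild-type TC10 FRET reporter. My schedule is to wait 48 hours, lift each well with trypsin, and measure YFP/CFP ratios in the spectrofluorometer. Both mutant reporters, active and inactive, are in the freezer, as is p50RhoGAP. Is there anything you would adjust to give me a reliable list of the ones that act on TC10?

Leave the cells attached. Trypsinization itself takes this reporter from almost fully on to baseline, so even your effective GAPs would appear to do nothing. Seed coated, clear-bottom wells and read the monolayers from underneath, with both mutants prepared identically. Using blank-subtracted YFP/CFP ratios, calculate (R − R_inactive)/(R_active − R_inactive) for reporter alone. Before believing any negative, confirm that this is close to one and that p50RhoGAP lowers it. Keep your trypsin protocol for a later GEF screen, where starting low lets you see a rise.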